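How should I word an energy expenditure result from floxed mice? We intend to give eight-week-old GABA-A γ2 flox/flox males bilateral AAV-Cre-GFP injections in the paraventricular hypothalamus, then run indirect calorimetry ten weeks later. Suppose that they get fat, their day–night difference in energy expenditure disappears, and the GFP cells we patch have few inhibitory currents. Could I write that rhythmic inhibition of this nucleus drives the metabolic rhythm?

No, you could only say that the nucleus matters for that rhythm. Deleting γ2 there in adult mice causes extensive apoptosis by eight weeks and visible tissue loss by twelve, so your calorimetry falls after neurons have begun dying. Patching won't reveal this, because you can only patch survivors. Whether the loss causes the obesity is unproven, as mice can become obese and lose metabolic rhythms without detectable apoptosis.

For your question, replace the subunit. Add a Cre-activated, constitutive Rosa26 γ2 allele to the floxed line and inject at 8–10 weeks of age. That flattens the rhythms in inhibitory currents and energy expenditure without cleaved caspase-3 at 14–15 weeks. Don't substitute Sim1-Cre, since developmental replacement leaves weight and metabolic rhythms unchanged.

Compare cleaved caspase-3 and Nissl neuron counts with injected controls at calorimetry and at the endpoint. Then measure γ2 protein at zeitgeber times 0, 6, 12 and 18, because an abnormal level could also produce the phenotype. Write your sentence once counts are normal, caspase is not raised, and γ2 is steady near native levels.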